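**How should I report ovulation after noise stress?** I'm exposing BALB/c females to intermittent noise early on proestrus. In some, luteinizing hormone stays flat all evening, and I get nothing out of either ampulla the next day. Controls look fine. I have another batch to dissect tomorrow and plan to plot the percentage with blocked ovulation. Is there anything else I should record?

**Best answer:** That plot could count mice that ovulated as blocked. Some stressed females apparently ovulate early, leaving evening hormone levels flat and their oocytes beyond the ampulla by morning.

Tomorrow, whenever an ampulla is empty, tease the entire oviduct apart in saline under the microscope. Note each oocyte's location along with the total. Oocytes further down suggest early release, though the evidence is indirect. Score "none detected by collection" only after both undamaged tubes prove completely empty. Your previous zeros show only that ovulation on the usual schedule was disrupted.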